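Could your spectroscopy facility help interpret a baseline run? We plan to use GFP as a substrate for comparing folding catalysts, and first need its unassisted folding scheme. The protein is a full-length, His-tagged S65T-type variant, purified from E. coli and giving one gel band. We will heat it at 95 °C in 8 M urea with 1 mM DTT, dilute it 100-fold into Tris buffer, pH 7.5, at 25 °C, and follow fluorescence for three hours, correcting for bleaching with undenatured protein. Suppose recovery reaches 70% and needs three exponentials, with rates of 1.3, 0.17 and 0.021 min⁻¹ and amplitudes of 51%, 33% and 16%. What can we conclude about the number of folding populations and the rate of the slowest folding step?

Your three rates correspond to half-times of about half a minute, four minutes and 33 minutes. They are well separated, and three hours covers more than five half-times of the slowest, so the fit is plausible. Bleaching has been corrected, and the remaining 80 mM urea should matter little. Aggregation or damage from hot urea could explain the missing 30%.

A molecule lights up only when it has both a folded barrel and a chemically finished chromophore. A mature chromophore normally survives unfolding, so its recovery follows folding. A molecule without one must fold and then undergo cyclization and oxidation, which takes tens of minutes in S65T variants. That is uncomfortably close to your slowest phase.

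Could such molecules be present? Properly folded GFP should have matured during purification. However, soluble misfolded GFP could remain immature, carry the same His tag and run in the same gel band. Denaturation would give it a fresh chance to fold, which your undenatured control never gets. The slow phase is 16% of a 70% recovery, so it needs only about 11% of the original signal to come from this source.

Proline isomerization is the serious alternative, since GFP has a native cis proline and heating scrambles these bonds. It commonly takes seconds to minutes, which suits your faster phases, although partial structure can slow it further. Even if all three phases are conformational, they could reflect intermediates and traps on a connected pathway, so their amplitudes need not count separate populations.

I would report three phases of fluorescence recovery, without claiming three populations or accepting 0.021 min⁻¹ as a folding rate. My working reading is that 0.17 min⁻¹ is the slowest folding phase and the tail is maturation. Repeat the refolding without oxygen, then admit air, because maturation should wait for oxygen while folding should proceed. I only modestly favor maturation, but I am sure this run cannot exclude it.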